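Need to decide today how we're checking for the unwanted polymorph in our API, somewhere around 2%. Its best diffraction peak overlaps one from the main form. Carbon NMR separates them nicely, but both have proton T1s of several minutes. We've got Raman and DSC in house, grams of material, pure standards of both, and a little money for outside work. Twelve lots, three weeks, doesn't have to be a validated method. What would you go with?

I'd go with Raman, provided it passes a quick trial today. Run both pure forms, then the main form alone and with a 2% spike, about six independent preparations each. Look for differences in the lattice region as well as the fingerprint. If the spike sits clear of the blanks by well over three standard deviations, you have a workable screen, and about ten supports quantification.

Calibrate with 0, 1, 2, 3, 5 and 10% blends of about 500 mg each. Match the particle sizes and mix by gentle geometric dilution, since grinding can convert forms. Sampling is likely to be your biggest error, so use transmission, a wide spot or a rotating sample, or average a few hundred microscope points. Check that the laser doesn't alter the powder, then use a band ratio or a simple PLS model and run each lot in triplicate. Spike one real lot to check recovery. All that should take about a week.

Spend the outside money on carbon CP-MAS of two or three lots, including the highest and any borderline one, plus your 2% blend. With a five-minute T1 you get only about 220 scans a day, so each sample could take a day or more, which is too expensive for twelve. Enquire about a slot today, and ask for a large rotor, flip-back and a delay near 1.3 times the minor form's T1. Have them run the blend first, with identical settings for the lots. Dry milling with a little paramagnetic CuCl2 can shorten T1 greatly, but I'd skip it here because it could create or destroy the 2% you're measuring.

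If Raman fails through fluorescence or poor contrast, try the same spike by DSC at 10 and 50 K/min. It can work well when the unwanted form has its own thermal event, but conversion during heating can mislead. Failing that, put the money into powder diffraction with whole-pattern fitting against your standards, which copes with overlap. Mail-in synchrotron data would be best if the turnaround fits your three weeks.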